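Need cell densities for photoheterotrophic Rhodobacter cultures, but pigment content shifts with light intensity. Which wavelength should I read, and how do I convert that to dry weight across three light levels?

Read at 660 nm, which lies in the gap between the carotenoid and bacteriochlorophyll absorption bands. Avoid 600 nm, where bacteriochlorophyll contributes. Use one spectrophotometer and dilute to below about 0.5.

Calibrate each light level separately, because cell size and storage polymer also affect scattering. From triplicate cultures, take four densities spanning your working range, with enough volume for at least 20 mg of dry cells each. Pellet, wash twice with water, and dry in preweighed pans at 105 °C to constant weight, cooling in a desiccator.

Plot grams per litre against OD660, expecting slopes of roughly 0.4 to 0.6, and pool the three only if they agree. Calibrate in your experimental bottles, since self-shading changes the light the cells see, and weigh stationary or nitrogen-limited samples directly.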